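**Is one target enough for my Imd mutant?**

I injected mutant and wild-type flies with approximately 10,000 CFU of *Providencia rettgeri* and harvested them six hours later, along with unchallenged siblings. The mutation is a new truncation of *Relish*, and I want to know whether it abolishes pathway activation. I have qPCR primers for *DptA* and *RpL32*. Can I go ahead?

Run *DptA* as planned, normalize to *RpL32*, and calculate 2^(−ΔΔCt) against infected wild type.

The trouble with this infection arises when seeking excess activation. Diptericins can then miss a lost inhibitor that *Attacin D* detects, and stimulus-dependent Toll input can obscure repressors of Relish-only transcription. You are asking whether activation fails, which Diptericin reports well. An inactive allele should leave it near unchallenged levels.

Marker behavior is not consistent across all labs, so include a known *Relish* null to see what complete failure looks like in your hands.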